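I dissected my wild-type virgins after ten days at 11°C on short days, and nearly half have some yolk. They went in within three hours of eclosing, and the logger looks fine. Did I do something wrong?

Probably not. Your collection and temperature sound right, and yolk in about half at ten days is common. Cold females can begin depositing yolk, then stall and probably resorb it, so an early dissection can understate dormancy. In melanogaster, yolk tends to be rarest around three weeks and returns by six to nine, even in the cold. Wild-type strains also vary a lot.

The scoring rule matters too. Counting any yolk (stage 8 onwards) gives fewer dormant flies than requiring stage 10 or later, so record the most advanced stage in each female and report both.

Next time, dissect 30 to 50 females at day 10 and the same number of siblings at day 21. If yolk declines or stays at stages 8 to 9, carry on with three weeks. If many have mature eggs, try 10°C or a strain known to arrest well.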